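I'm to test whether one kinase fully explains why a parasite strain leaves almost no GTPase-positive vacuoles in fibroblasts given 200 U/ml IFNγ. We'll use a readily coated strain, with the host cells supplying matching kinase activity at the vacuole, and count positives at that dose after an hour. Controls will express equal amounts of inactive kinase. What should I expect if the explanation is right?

Expressing a foreign protein could disturb the cells, but the inactive control carries the same burden.

I'm more interested in the combination of heavy stimulation and all-or-none scoring. Outputs with capacity to spare barely register partial losses. Cold detergent extraction has this weakness, since loosely and tightly raft-bound proteins both stay insoluble. Here, plentiful GTPase could swamp the kinase, and thinly coated vacuoles would still count, so I may well miss modest inhibition.

Would that change my answer? It would have to be a hidden effect that I was looking for. But the block I'm trying to explain is nearly complete, and visible by counting at this very dose. A kinase whose effect vanishes under those conditions can't account for it alone.

If the explanation holds, I expect very few positives with active kinase and plenty in the controls. Similar counts would mean that the kinase isn't sufficient in this setup. I'll run the counts at 200 U/ml as planned.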